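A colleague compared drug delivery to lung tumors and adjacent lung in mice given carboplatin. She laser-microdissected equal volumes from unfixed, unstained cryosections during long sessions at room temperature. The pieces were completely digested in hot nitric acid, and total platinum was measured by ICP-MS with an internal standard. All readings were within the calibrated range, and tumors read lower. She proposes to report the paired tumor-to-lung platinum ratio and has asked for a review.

A hasty review would wrongly declare her ratio uninterpretable and send her back for more tissue. That objection has force when an intact drug can degrade during dissection or stay bound during solvent extraction. Such losses may differ between tissues and escape a standard added afterward, so each tissue then needs comparison with homogenates from the same animals.

Here she measured total platinum after complete digestion. Carboplatin may react while a section sits on the stage, but its platinum remains there. Digestion then releases the element whatever it was bound to. Neither route to unequal recovery is open, and no homogenate correction is called for.

Her analysis should go ahead as proposed. For each mouse, she should divide tumor platinum per unit volume by the lung value and take the logarithm. She should then calculate the mean and its t-based 95% confidence interval across mice, and exponentiate them. The result is the geometric mean tumor-to-lung ratio. It should be labeled as total platinum, which includes both bound and free forms.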